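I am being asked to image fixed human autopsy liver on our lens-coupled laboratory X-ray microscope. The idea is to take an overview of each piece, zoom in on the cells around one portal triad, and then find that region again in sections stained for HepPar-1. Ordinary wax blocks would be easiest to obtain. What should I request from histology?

Zooming won't help me much without contrast. Unoptimized paraffin scans of liver show coarse structure, whereas unstained, freeze-dried pieces show sinusoids and some nuclei, going by appearance alone. HepPar-1 staining stays specific afterward.

Still, labs don't all get the same outcome, and wax can yield liver nuclei, though that may take days on specialized equipment. I should first give a narrow core a long scan with drift correction and phase retrieval, then check it against H&E.

My fallback is an adjacent fixed piece, 3 mm across. It gets 24 hours in 9.5 mL of 4% formaldehyde plus 0.5 mL of glacial acetic acid, a wash, and half an hour each in 50, 60, 70, 80, 90, 96 and 100% ethanol. I'll snap-freeze it in liquid nitrogen, lyophilize for 24 hours, and scan dry at about 3.3 µm pixels, zooming to 0.7 µm, before rehydrating and embedding.

Lengths may drop by a third. That figure has little behind it, so I'll measure mine.

I'll request one core and one wet piece, and dry the latter only if the core hides the cells.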